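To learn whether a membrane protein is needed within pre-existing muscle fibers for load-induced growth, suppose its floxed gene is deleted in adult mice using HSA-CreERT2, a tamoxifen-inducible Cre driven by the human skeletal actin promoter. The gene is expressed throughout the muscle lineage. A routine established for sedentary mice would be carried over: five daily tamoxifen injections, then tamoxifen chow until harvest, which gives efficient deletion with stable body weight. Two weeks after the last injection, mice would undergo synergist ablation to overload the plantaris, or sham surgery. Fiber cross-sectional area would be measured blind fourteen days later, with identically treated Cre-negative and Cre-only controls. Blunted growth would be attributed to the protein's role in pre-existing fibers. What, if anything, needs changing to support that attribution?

Cross-sectional area tells me how large a fiber became, but not which cells needed the protein. Overload growth draws both on the fiber's own synthesis and on satellite cells fusing into it. Synergist ablation can also produce small new fibers that lower the mean.

Tamoxifen effects and Cre toxicity are covered by the identically treated controls, and the shams will reveal any atrophy from deletion alone. That leaves where and when deletion happens.

In sedentary muscle, satellite cells are mostly quiescent and the actin promoter is off in them, so continued chow costs little specificity. Under overload, their progeny differentiate and switch on skeletal actin, potentially before fusing. With tamoxifen still present, I expect deletion in some of these cells and in new myotubes, though labs have reported mixed results on this. Since the gene is expressed throughout the lineage, its loss could impair their fusion or maturation. I could then see blunted growth even if the original fibers never needed the protein, and neither control would expose this. Leftover protein might carry the cells through fusion, but I have no half-life to support that.

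What would I lose by stopping tamoxifen? Deletion in existing myonuclei is permanent, although the known efficiency came from injections plus chow. Newly fused nuclei would also bring intact alleles and might restore some protein. That would make normal growth ambiguous, but it would not create a false growth defect, and a defect is what I want to interpret.

Tamoxifen and its metabolites linger after repeated injections, so two weeks leaves little margin for clearance. I would keep the five injections, omit the chow in every group, and wait about four weeks before surgery, confirming that injections alone delete efficiently in fibers. Blunted growth would then support a requirement in pre-existing fibers.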